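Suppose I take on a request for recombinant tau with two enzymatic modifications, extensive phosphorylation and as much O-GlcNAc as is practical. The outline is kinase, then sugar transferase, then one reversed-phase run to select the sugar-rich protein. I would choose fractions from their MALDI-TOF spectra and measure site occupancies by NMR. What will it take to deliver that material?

The tau would already be phosphorylated when it reached the column. That matters because glycosylation is incomplete, and the outline leaves all the enrichment to that last run. C8 enriches glycosylated tau that has no phosphate. On the limited evidence available, even four or five phosphates leave no enrichment visible by MALDI-TOF. Heavy ERK2 treatment does boost later glycosylation about 1.4-fold, but I couldn't count on selecting the best molecules afterward.

A workable sequence is to glycosylate, fractionate on C8, and save the fractions richest by mass and click labeling. I then reglycosylate and refractionate the remainder, keeping about a third overall, and phosphorylate that pool. Totals from near-saturating ERK2 or brain extract change little, but extract modifies S404 less, so my NMR needs an unglycosylated control.

This is established for full-length S262A tau in vitro. With another construct or kinase treatment, I'd first glycosylate samples with and without phosphate identically and compare click signal per protein across their fractions. I'll draft the job with the kinase last.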